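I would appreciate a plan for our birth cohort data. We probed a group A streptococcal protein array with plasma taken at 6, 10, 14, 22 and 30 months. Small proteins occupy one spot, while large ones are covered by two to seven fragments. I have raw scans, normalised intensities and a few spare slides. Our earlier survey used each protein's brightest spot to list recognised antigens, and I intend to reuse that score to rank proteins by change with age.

The brightest spot suits a list of recognised antigens, but it can put a changing protein at the bottom of your ranking. One fragment may plateau or saturate early and fix the score while responses elsewhere develop. It wins at every age, so looking for switches in the top fragment will not expose it.

1. Take logs of the normalised intensities. Within each child and protein, calculate the Pearson correlation across the five ages for every fragment pair. Average over pairs and children, since individual estimates will be noisy.

2. Use proteins near background as your reference. Fragments of true antigens should usually agree better, so flag strongly bound proteins that do not.

3. Plot every fragment against age, starting with flagged proteins, and inspect the scans for saturation. This step decides the score. A high, flat fragment above changing ones calls for averaging. A single unsaturated responder among silent fragments favours the maximum, and parallel curves allow either.

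4. Keep consistently bright fragments, which may carry the strongest real responses. If you can, probe your spare slides with human monoclonal antibodies of unrelated specificity. A lack of binding argues against nonspecific capture.

5. Where change is masked, calculate (x₁ + … + xₖ)/k from the log signals of all k fragments, including the dominant one. Use the same fragments at every age, and leave single-spot proteins as they are. If all the weaker fragments rise by d beneath a flat leader, this score rises by d(k−1)/k while the maximum shows nothing.

6. Compare trends from the mean, the maximum and individual fragments before ranking. If a mean remains nearly flat, also report the dominant region and the remainder separately.

The evidence for this problem is limited to one protein family, and saturation is an unproven explanation. Steps 1 to 3 will show whether it affects your antigens.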